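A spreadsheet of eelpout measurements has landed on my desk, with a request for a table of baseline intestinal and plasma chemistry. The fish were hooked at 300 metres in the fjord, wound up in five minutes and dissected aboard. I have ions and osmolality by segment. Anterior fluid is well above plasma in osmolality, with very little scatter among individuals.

I cannot call these baseline values, because resting gut fluid should nearly match plasma in osmolality. Winding the fish up probably pushed seawater inside, adding NaCl and diluting Mg²⁺ anteriorly, although eelpouts have no swim bladder. Identical hauls could explain the consistency.

I will label this sheet "post-capture" and request live fish, assuming they tolerate the trip. They need quiet, aerated tanks at fjord-bottom temperature, with no feeding or handling for the final four days or more. I will stagger sampling between nine days and seven weeks and tabulate the plateau values.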